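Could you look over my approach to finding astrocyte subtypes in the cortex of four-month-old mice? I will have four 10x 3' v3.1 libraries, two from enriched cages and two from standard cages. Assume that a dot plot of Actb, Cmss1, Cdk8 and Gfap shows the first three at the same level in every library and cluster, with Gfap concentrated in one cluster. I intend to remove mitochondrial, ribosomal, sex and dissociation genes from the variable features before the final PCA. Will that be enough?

Yes, your list is enough for the data you describe.

It can fall short in mouse glia when Cmss1 and Cdk8 run higher in one library across cell types. Neither belongs to any of your four categories, so they can remain among the variable features and pull cells together by library. Dropping both from the features is a cheap default for that reason.

The deciding detail is your dot plot. Both genes are level across every library and cluster, so there is no shift for your list to miss, and they give you no reason to distrust the Gfap cluster.

Subset the astrocytes and run `SCTransform`. Put your usual genes in `exclude`, confirm that the symbols match your annotation, and run `VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)`. This leaves the counts intact. Follow with PCA, neighbor finding and clustering, and describe each subtype by its full set of markers. When comparing housing conditions, treat the library as the unit of replication. Go ahead with the exclusions you already have.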